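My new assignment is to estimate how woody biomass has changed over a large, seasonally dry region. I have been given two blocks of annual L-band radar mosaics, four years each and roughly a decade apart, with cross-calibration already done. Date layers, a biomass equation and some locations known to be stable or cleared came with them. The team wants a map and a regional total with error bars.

These are ready-made mosaics, which means neighbouring paths were imaged on different days and the provider has already adjusted them. A wetter late pass will look like growth, and a wetter early one like loss. Those adjustments are probably part of why a soil moisture regression can leave the stripes standing. A simple mean would just spread the damage thinner, so I need to find the bad acquisitions and reduce their influence.

I'll coarsen to hectares and compare every early year with every late year, using 100 × (late − early)/(early × years elapsed) in linear power. Having 16 comparisons matters, because a troublesome year should look odd against several partners.

What counts as odd has to be local. I'll try a window 240 km across track and 90 km along, covering at least three or four paths so that real clearing barely registers. Cutting each map by the day count between acquisitions gives me one piece per path combination.

Each piece gets three numbers. The lower and upper quartiles will pick up things like floods. The proportion of wooded pixels, above 10 Mg C/ha, exceeding the median change across all pairs will pick up gentle offsets. Any number outside its 10th–90th percentile range among all the window's pieces earns a flag. I'll move the window a third at a time, both ways, and remove an area from a pair if most of its windows object.

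Back at full resolution, I'll average each period's backscatter and dates, weighting every year by how many pairs it has left at that pixel. The biomass difference divided by the date difference gives my rate, which I can sum over area. For error bars, I'll fit weighted standard error to backscatter at stable sites and carry it through with calibration error.

Afterwards I want fainter path edges, quiet stable sites and intact clearings. I'll vary the window and cutoffs, which come from just one region, and perhaps drop badly striped years. The advantage over moisture correction is unquantified, so I'll compare both at stable sites. I still can't detect period-wide bias, may miss brief disturbances, and must exclude dense stands, since the signal saturates around 50–75 Mg C/ha.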